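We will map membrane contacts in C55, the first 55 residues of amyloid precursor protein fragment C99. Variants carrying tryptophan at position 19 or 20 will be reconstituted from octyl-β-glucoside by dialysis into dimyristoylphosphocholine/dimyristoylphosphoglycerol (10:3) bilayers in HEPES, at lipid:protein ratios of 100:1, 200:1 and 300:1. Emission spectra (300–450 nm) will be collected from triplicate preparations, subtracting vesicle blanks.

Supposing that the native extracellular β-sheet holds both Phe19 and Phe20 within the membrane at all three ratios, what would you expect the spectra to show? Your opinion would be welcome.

I start from what tryptophan reports. In water it emits near 350 nm, while among lipid chains it shifts to shorter wavelengths and often brightens. C55 has no native tryptophan, so each variant gives a single reporting site, and its lone tyrosine can be largely avoided by exciting at 295 nm.

My first concern is whether tryptophan, being bulkier than phenylalanine, would disrupt the sheet and report on a different fold. To change the answer, one substitution would have to release the segment into water. That seems unlikely, because both residues are aromatic, both favour β-structure, and tryptophan partitions strongly into membrane interfaces. A small sheet facing fluid lipid also has more room for the extra bulk than a tightly packed protein core. The indole might sit slightly closer to the headgroups, which would moderate the blue shift without abolishing it.

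I also wonder about vesicle scattering, especially at 300:1, where there is most lipid per protein. It could distort the short-wavelength edge and the apparent intensity, but matched vesicle blanks should remove most of it. The remainder is unlikely to create or conceal a shift of roughly 15–25 nm.

I would therefore expect both W19 and W20 to give blue-shifted spectra, with maxima at roughly 325–340 nm, compared with about 350–355 nm for water-exposed tryptophan. The two may differ by a few nanometres or in brightness, since adjacent side chains project from opposite faces of a strand. Each peak should stay at about the same position at 100:1, 200:1 and 300:1, with no substantial red shift as the ratio changes, consistent with both positions remaining within the membrane.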